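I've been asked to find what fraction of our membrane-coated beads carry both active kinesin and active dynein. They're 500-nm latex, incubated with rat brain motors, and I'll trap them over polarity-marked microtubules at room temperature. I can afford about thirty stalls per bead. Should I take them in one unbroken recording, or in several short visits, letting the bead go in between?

The unbroken recording gives me thirty observations with one starting state. Repeats can't reveal variation in something they all share, so their agreement would make me surer than I should be. Vaccine work has this trouble: antibody potency can differ, for unknown reasons, between rabbit cohorts given the same vaccine, and reassaying one cohort will never show it.

My cohort is the placement. Only about 8% of this bead's surface can reach the microtubule, and engaged motors and the coverslip probably stop it turning. I'd label many mixed beads as having one motor type, and my fraction would be far too low.

So I'll make short visits, since one-way stalls tell me only what is engaged in that orientation. I'll allow 45 seconds for activity, record several stalls, lift the bead clear, switch off the trap briefly so it tumbles, and return it to the same microtubule. Clear stalls each way mean "both". If directions are equally likely and visits independent, six active placements should miss under 5% of mixed beads. My n is placements.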